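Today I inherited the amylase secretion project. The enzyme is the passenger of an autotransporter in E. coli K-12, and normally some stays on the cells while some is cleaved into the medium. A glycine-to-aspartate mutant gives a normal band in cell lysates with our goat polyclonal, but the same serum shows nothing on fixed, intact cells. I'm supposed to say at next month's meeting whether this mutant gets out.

I can't answer from those images. One substitution could hide the folded passenger's epitopes while leaving export intact, and boiling in SDS would erase the difference. The evidence for that effect is slim, but I can check it here.

Shedding gives me an easy start. I'll filter and precipitate the medium, then blot for correctly cleaved amylase, with a cytoplasmic marker to reveal lysis. The goat serum will do, since everything is denatured.

For a second line of evidence, I'll expose live, intact cells to proteinase K at 37°C, trying 20 µg/mL with 10^9 cells/mL first. I need a time point where wild-type passenger is gone and a protease-sensitive periplasmic control is untouched. Then I'll stop digestion and blot against untreated cells, keeping the host strain constant.

Clean release and a shaved band would mean export, however dark the cells look. If both tests are negative, I still need absent surface staining of a distant FLAG tag, and digestion after permeabilization, before reporting a defect. Contradictory results will be reported as unresolved.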